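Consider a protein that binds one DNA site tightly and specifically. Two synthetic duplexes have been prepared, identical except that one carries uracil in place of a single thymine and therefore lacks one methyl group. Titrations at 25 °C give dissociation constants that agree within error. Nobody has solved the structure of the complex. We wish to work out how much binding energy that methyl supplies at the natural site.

Most people would calculate RT ln[Kd(U)/Kd(T)] and answer zero. But Kd reflects the whole complex. If the methyl supplies energy M, and rearrangement recovers energy E, then RT ln[Kd(U)/Kd(T)] = M − E. Zero establishes only that M equals E.

Two unknowns require more evidence. Estimate M again by placing C:G and 5-methyl-C:G there and calculating RT ln[Kd(C)/Kd(5-methyl-C)]. Because compensation is a thinly supported inference, look for rearrangement by footprinting the thymine, uracil and methylcytosine duplexes with DNase I, free and saturated. Differences appearing only with protein indicate altered complexes. Methylcytosine rescue with a normal footprint supports recognition.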